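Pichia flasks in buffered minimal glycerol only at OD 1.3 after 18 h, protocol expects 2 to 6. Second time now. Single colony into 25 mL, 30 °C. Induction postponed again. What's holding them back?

My best bet is the inoculum. A colony supplies a small, variable number of mostly resting cells, which then have to adapt to minimal medium. At OD 1.3 you are less than one doubling short of 2, so another three to five hours should put a healthy culture in range.

Next time, grow a fresh colony overnight in 5 mL YPD, then inoculate the glycerol medium at a measured OD. Set up two flasks, at 0.05 and 0.15, so one should be ready after 16 to 18 hours. If you must start from a colony, allow about 24 hours.

To check, take two readings three hours apart, diluted to below OD 0.5, since undiluted samples read low and could themselves explain your 1.3. If the OD roughly doubles, the cells only needed time.

If it rises much more slowly, look at aeration first, using a 250 mL baffled flask at 250 rpm with a breathable closure. Then check the medium, which should contain 1.34% YNB with ammonium sulfate, 1% glycerol, 100 mM phosphate at pH 6 and 0.4 mg/L biotin, with the YNB and biotin filter sterilized. A strain that is still his4 also needs 40 mg/L histidine. If yours is X-33, compare flasks with and without that dose on your next run. Although sold as wild type, it has a partly defective His4 enzyme and grows more slowly without histidine.

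If you don't need defined medium, growing the cells in BMGY is the easiest way to keep your induction date.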